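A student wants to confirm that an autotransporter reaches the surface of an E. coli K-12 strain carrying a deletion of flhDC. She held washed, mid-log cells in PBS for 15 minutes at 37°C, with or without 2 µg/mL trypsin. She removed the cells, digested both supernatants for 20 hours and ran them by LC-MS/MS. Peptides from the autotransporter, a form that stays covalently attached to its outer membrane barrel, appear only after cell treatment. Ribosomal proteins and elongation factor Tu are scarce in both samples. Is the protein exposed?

A hasty answer would dismiss these peptides as possible secretion and discard good evidence of surface exposure.

**Question 1. When does a protein found only after trypsin treatment mislead, and does that apply here?**

It misleads when the protein is soluble and exported. Flagellated cells can yield the regulator FlgM after trypsin treatment, yet little or none in a control digested overnight. The protease changes what is released or recovered, so subtraction leaves a secreted protein on the surface list. This strain, however, lacks flhDC, the master regulator needed to build the flagellar export machinery. The candidate is also fixed in the outer membrane, so other secretion routes do not explain it. The usual comparison applies.

**Question 2. How should she analyse the data?**

First, she confirms that both supernatants received the same final digestion, so that intact protein in the control had a fair chance of detection. They did.

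Second, she classifies the hits as surface-anchored, secreted or cytoplasmic. Her candidate is anchored.

Third, she checks lysis in each treatment, because broken cells give trypsin access to internal material. Ribosomal proteins and elongation factor Tu are scarce in both, so lysis is an unlikely explanation.

Fourth, she subtracts the control identifications and checks that the candidate remains in independent cultures. Repeated injections of one sample do not count as independent cultures.

Finally, she maps the peptides onto the protein to see which regions were released.

**Question 3. What can she conclude?**

She can report that the autotransporter is accessible to trypsin on intact cells, which supports surface exposure. She needs no extra experiments on secretion. She should not call regions without peptides buried, since an exposed domain can resist cleavage, and she should not derive a fold change from presence and absence alone.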